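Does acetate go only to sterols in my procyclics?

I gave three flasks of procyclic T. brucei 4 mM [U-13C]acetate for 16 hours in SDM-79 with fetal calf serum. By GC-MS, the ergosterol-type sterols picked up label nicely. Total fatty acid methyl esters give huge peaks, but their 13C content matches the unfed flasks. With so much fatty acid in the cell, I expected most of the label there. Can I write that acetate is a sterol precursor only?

No, because those huge peaks work against you. Excess enrichment is tracer carbon incorporated divided by all carbon in the pool. Serum can stock the fatty acid pool, which is some five to ten times larger than the sterol pool, so equal acetate input could label sterols clearly and leave fatty acids looking natural.

Estimate that ratio from independent figures. If it is close to your control scatter, use 14C, which has essentially no background. Give about 10^8 cells 10 µCi of [1-14C]acetate in 5 ml with 4 mM acetate for 16 hours, keeping glucose, threonine and leucine unchanged. Transesterify the lipid extract in methanol and sulfuric acid (40:1, 80°C, one hour), separate esters from sterols by TLC and count them. Divide dpm by the medium's dpm per nmol of total acetate, then by time and cell number. Expect broadly similar incorporation in the two bands.

For now, write "below detection" and give only an upper bound. Dilution is probable rather than proven, so check whether your radiolabel rate fits beneath that bound.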